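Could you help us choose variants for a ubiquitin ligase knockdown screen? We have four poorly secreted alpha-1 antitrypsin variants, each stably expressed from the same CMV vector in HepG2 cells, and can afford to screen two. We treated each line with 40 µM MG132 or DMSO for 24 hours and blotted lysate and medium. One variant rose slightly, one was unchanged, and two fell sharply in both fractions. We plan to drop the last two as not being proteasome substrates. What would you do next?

Keep all four until you have checked synthesis. Your ranking assumes that CMV holds mRNA constant, but a day of high-dose MG132 can lower the transcript enough to reduce protein severalfold in cells and medium. At steady state, P = t × m / (d + s), where m is mRNA and t, d and s are the translation, degradation and secretion constants. A fall in m can hide a fall in d, so you could discard your best substrate.

1. Measure transgene mRNA in every condition you blot, starting with your existing treatment. This matters most. Use DNase and controls without reverse transcriptase, verify stable reference genes at equal RNA input, and calculate 2^(−ΔΔCt).
2. Pilot 1–10 µM for 2–8 hours against matched DMSO. Select the mildest exposure that accumulates polyubiquitin while maintaining viability and transgene mRNA. Concentrate the medium if needed before considering longer exposure.
3. Quantify each variant in lysate, medium and insoluble pellet, so that redistribution is not mistaken for loss.
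4. Compare protein and mRNA fold changes. Where both fall, mark the variant as unresolved. Measure turnover directly with a short chase, with and without inhibitor.
5. Test an unrelated reporter in the same vector. If its mRNA also drops, suspect a promoter-level or global effect. Do not blame native regulation, such as NF-κB inhibition, without testing it. That would require examining IκBα and nuclear p65, since NF-κB mRNA does not report activity.
6. Repeat the chase with epoxomicin, which is more selective. Screen the two variants whose loss is most clearly slowed by both inhibitors in viable cells.

The evidence for this reversal is narrow, its mechanism is unsettled, and toxicity may contribute. MG132 can also raise CMV-driven expression, so the variant that rose needs the same checks. Treat this plan as a precaution, and let your own measurements decide.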